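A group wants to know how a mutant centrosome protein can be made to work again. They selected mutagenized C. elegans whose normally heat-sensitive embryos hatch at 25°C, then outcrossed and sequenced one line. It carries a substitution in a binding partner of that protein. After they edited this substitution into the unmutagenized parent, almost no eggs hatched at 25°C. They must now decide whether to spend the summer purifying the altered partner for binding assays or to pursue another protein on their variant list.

**1. Is the hatching result enough to justify switching proteins?**

No. The choice depends on whether the substitution suppresses, and that remains open. The screen selected a whole genome, and helpful variants can persist through outcrossing. On its own, a real suppressor may improve centrosome function yet leave embryos short of what they need at 25°C. Half a degree lower, the same improvement may let them hatch.

**2. What should the group do before choosing?**

They should above all repeat the test under slightly milder heat.

First, they revert the substitution in the selected line and also introduce it into wild type. Next, they test the parent in 0.5°C steps downward from 25°C until survivors begin to appear. Before scoring edited worms, they commit to that temperature, 25°C and every step between, and later report them all.

At each temperature they run the parent and selected line beside all edited strains, measuring temperature at the plates and keeping the stage and length of the shift constant. They divide hatched embryos by embryos laid for each mother and compare strains within each temperature. If the substitution itself lowers viability, the double mutant should be judged against the product of the two single-mutant viabilities. They confirm any rescue in independent edited lines and, if possible, by examining centrosomes.

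**3. How should the outcome direct the biochemistry?**

Rescue confined to milder temperatures identifies a partial suppressor, so the partner remains worth studying. Loss of rescue after reversion shows that the selected line needs the substitution. If that line outperforms the recreated strain, other variants probably contribute, and the binding assays should not be expected to explain all of its survival. The group should drop the candidate only if reversion changes nothing and the recreated allele fails even where the parent begins to survive.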